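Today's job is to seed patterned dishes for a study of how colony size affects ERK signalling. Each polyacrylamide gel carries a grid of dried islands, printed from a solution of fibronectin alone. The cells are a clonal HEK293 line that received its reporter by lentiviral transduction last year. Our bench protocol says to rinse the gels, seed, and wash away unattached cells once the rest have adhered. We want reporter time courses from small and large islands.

Printed islands, lentivirus and two washes make me pause. When different vectors are dried onto neighbouring islands, washing around the time of seeding can leave cells expressing the wrong construct. The suspected route is that liquid pushes vector, or barely attached cells bearing it, from one island to another. For such an array I would leave both washes out.

Here, though, the printing solution held only fibronectin. The reporter has been integrated in this clone since last year, so there is no vector on the gel to dislodge. Every cell also carries the same construct, and one that drifts next door during seeding simply becomes part of that colony.

The bench protocol stands. I will rinse the gels with sterile saline, add the suspension, and confirm under the microscope that cells have adhered. Then I will wash gently with warm medium to clear floaters and clumps, check that the islands are evenly occupied, and incubate. At imaging I will group the reporter traces by island size.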